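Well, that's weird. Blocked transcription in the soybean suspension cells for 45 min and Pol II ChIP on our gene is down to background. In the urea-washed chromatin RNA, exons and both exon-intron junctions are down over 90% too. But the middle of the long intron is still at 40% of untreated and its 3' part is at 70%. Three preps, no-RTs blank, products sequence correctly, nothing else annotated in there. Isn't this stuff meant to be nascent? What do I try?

My best bet is excised intron, probably a lariat, that stays with the chromatin and is degraded slowly. Urea washing enriches for nascent RNA but also keeps other tightly bound RNA. With Pol II, exons and both junctions gone, this can't be much pre-mRNA. The stronger 3' survival could mean a protected fragment or a debranched intron being trimmed from its 5' end. An unannotated snoRNA processed from the intron is next, followed by an independent Pol III transcript that my inhibitor misses.

I'll tile amplicons across the intron on the existing cDNA and on untreated total RNA, calibrating them on genomic DNA. A steady 3' rise in total RNA would suggest trimming is slower than elongation. Then I'll run a northern with middle and 3' probes. An intron-sized species or smear would favor excised intron, while a small, sharp band would suggest a stable processed RNA. I'll need denaturing acrylamide as well as agarose to catch that.

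For a lariat, I'll try divergent primers across the likely branch point on random-primed cDNA and sequence the product. RNase R resistance, with a linear control, would support it, though structured RNAs survive too. If it's linear, RACE will map the ends. If its origin is still unclear, a short 5-EU pulse during the block will show whether it's still being made.

Meanwhile, I'll use the junction amplicons as my nascent readout, normalized to a spike-in, since leftover intron could mask the nascent gradient in the interior.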